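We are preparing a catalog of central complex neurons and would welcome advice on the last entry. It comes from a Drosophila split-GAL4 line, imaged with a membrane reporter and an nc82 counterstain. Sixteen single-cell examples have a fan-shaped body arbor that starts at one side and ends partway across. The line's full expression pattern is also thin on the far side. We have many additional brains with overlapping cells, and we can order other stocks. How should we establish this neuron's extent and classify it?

Your sixteen cells and the full expression pattern all depend on the same driver. A line can apparently truncate the arbors it labels, so their agreement cannot show that this shape is normal. Even perfect staining would show only what grew in that genotype. A shortened tangential neuron could be misclassified as columnar, with its connectivity understated.

I would proceed as follows, giving the third step priority.

1. Divide each arbor's width by its layer's width, and mark the edges against nc82. Scattered endpoints that ignore anatomical boundaries are suspicious, although consistent ones do not prove normality.

2. Search the brains with overlapping cells for known types you can still trace. Measure them in the same way, and compare them with those types in other lines. Shortening of several types in your line alone implicates it.

3. Obtain an independent driver for the target, preferably with both hemidrivers different, and retain your reporter and protocol. An electron microscopy reconstruction from another genotype also works. Match the cell by soma, tract and other arbors. Searching for a partial arbor would assume the answer.

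4. If the independent cell stops partway too, accept the shape, since many neurons normally occupy part of a layer. If it crosses the layer, catalog the full extent. If you cannot find it, describe the coverage as specific to this line and possibly an underestimate, and run any models with both extents.

5. Give the number of lines beside the number of cells, and call an unusual form putative while it rests on one line. Do not create a type from shortness alone. Elaborate projections to different targets would be stronger grounds, whereas rarity may just reflect stochastic labeling.

The evidence for truncation is narrow and qualitative. Driver toxicity is an untested explanation, and no typical loss is known, so you cannot substitute a correction factor for these checks.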